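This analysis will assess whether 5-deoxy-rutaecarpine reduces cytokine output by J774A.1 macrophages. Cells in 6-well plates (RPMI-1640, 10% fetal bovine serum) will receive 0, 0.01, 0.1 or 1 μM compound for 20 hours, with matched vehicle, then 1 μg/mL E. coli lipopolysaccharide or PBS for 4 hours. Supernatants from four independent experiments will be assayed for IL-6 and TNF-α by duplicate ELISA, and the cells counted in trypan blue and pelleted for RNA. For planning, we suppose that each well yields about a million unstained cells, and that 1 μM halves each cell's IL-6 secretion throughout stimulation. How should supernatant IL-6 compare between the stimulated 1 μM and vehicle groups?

A sandwich ELISA measures the cytokine that has accumulated in the medium. Macrophages release little IL-6 at rest, so nearly all of the signal in stimulated wells will come from the 4 hours with lipopolysaccharide. With equal medium volumes, its concentration depends on the number of secreting cells and the average output of each.

A fall in IL-6 could therefore arise if the compound, alone or with lipopolysaccharide, killed cells. For that to explain a halving, the treated wells would need to have lost roughly half their viable cells. Trypan blue is excluded by intact membranes, and the counts are taken from the same wells after both exposures. With about a million unstained cells in every well, there is no such loss, and cell death does not account for the difference.

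Supernatant IL-6 in the stimulated 1 μM group should therefore be about 50% of that in the stimulated vehicle group, and the ratio should be the same when expressed per million viable cells. The PBS wells should remain near baseline.

We will average the ELISA duplicates, calculate the treated-to-vehicle ratio within each experiment, and report the geometric mean and confidence interval across the four experiments. A ratio near 0.5 will be read as reduced IL-6 secretion per cell. The lower doses will describe the dose dependence, TNF-α will show whether the effect extends to a second cytokine, and the RNA will indicate whether IL-6 transcript levels also fall.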